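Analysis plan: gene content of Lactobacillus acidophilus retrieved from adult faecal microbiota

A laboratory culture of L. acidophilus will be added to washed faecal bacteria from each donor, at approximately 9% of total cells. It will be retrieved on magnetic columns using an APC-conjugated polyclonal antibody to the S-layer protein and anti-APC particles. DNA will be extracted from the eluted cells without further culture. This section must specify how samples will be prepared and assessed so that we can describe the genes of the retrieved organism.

The eluate goes directly into DNA extraction, with no colony purification, so every species in it will contribute genes. Ordinary column washing leaves other live bacteria with L. acidophilus despite the antibody's strong preference. All samples will therefore receive a trypsin-EDTA treatment, which reduces this carry-over for cultured L. acidophilus near the planned abundance.

Preparation will proceed as follows.

1. Suspensions will be labelled with the antibody and washed free of excess conjugate.
2. Anti-APC particles will be bound, followed by a wash in magnetic separation buffer (13,000 × g, 5 minutes).
3. Pellets will be resuspended in 0.25% (w/v) trypsin-EDTA and incubated at 37 °C for 15 minutes.
4. Treated suspensions will be applied to the columns, washed and eluted, and both fractions will be kept.

Step 3 leaves the target fluorescent and capturable. It probably releases bacteria adhering to the target, but it also introduces warmth and removes serum-containing buffer, so it will be followed in full.

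Each separation will then be assessed in three ways.

1. Flow cytometry of the eluate and flow-through will measure the labelled proportion and target loss. We expect roughly 95% target in the eluate and little in the flow-through.
2. Eluate will be plated to detect viable non-target species. MRS agar misses many gut bacteria, so a clean plate will not count as proof of purity.
3. Eluate will undergo 16S sequencing, which may indicate considerably lower purity than cytometry. The two estimates will be reported separately.

Faecal eluates remain mixed even after treatment. Any later extension to native or rare populations will begin with one labelled sample divided into treated and untreated portions, compared for purity and recovery.

For the present samples, we will analyse the eluates as enriched communities and attribute to L. acidophilus only those sequences that can be placed in its genome.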